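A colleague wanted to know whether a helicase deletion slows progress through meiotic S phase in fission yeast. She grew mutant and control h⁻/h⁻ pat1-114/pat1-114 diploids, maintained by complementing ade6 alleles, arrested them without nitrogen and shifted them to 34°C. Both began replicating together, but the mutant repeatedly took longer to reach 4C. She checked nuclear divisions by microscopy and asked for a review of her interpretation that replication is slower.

Most people would compare the single-cell DNA profiles directly, and here that is right. Nonswitching H1Δ17 parents with drug-marked mat1 alleles are needed when starvation-induced meiosis depends on both mating types, because conventional h⁺/h⁻ cultures contain cells that express only one and can appear blocked. Her temperature shift inactivates Pat1, bypassing that requirement altogether.

She should keep her strains, exclude clumps and compare the time taken from 2C to 4C. Her interpretation stands for Pat1-induced meiosis, although it does not establish how S-phase entry is normally controlled.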